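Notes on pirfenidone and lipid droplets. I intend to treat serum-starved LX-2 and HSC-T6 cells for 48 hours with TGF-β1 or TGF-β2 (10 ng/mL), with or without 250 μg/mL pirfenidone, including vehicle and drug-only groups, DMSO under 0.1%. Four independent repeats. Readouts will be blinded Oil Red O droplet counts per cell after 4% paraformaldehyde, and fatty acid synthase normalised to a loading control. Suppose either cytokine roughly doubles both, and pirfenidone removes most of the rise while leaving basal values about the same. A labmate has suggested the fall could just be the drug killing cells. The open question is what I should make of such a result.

Let's see what killing would have to do. Our readouts are droplets per cell and enzyme relative to a loading control, so simply losing cells lowers neither. General sickness should also lower the drug-only values, which hold steady. We would need toxicity that appears only with cytokine, or selectively removes lipid-rich cells, in both lines. At about 1.35 mM, pirfenidone may slow proliferation, but selective death sufficient to erase a doubling is unlikely. Counting nuclei in the existing images, with a viability stain if numbers drop, would address it.

Then we ask whether the stain suits these cells. Oil Red O works best on large fat stores, whereas cultured stellate cells have small droplets that its alcoholic solvent can merge or partly extract. That makes absolute counts approximate. However, all groups share the processing, and fatty acid synthase moves the same way in an assay independent of droplet shape.

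We should read the result as pirfenidone largely preventing the TGF-β-induced rise in lipid droplets and fatty acid synthase in both lines, with little basal effect at this dose. Cell killing is a poor explanation. We have not yet shown that the enzyme change causes the droplet change, or that either accounts for the drug's antifibrotic action.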